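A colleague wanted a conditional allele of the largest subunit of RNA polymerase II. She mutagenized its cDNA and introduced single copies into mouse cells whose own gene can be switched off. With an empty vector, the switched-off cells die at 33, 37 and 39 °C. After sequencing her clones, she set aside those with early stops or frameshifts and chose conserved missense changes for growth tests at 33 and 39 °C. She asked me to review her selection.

Her selection is sound. Discarding truncations is a mistake when a gene might be needed only in the heat, because cells lacking it entirely would then grow in the cool incubator and fail in the warm one. Her empty-vector control excludes that possibility, since cells without this subunit die even at 33 °C. A useful allele must therefore supply working protein at the low temperature, which an early stop or frameshift is very unlikely to do. She should test the missense clones as planned, with wild-type cDNA alongside at both temperatures.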